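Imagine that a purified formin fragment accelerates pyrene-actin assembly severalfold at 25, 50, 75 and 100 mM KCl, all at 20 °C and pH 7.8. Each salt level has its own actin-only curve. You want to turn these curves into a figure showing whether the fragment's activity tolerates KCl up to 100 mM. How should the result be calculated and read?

Use the salt series as it stands, and plot fold stimulation against KCl.

Pyrene fluorescence rises as actin enters filaments, so a curve's steepest slope measures its maximum assembly rate. Salt affects actin even without the formin. Dividing the slope with formin by the actin-only slope at the same KCl therefore gives the stimulation at that salt level. Because KCl is the only variable across the series, a trend in this ratio can be assigned to it.

Such a series becomes misleading when activity disappears and the loss is taken to hold in cell-like conditions. Activated talin and vinculin, for example, stop nucleating by 75 mM KCl in a cool assay at pH 7.8, but stimulate polymerization in 100 mM at 37 °C and pH 7.0.

Here the ratio stays well above one throughout, so there is no negative to reinterpret and no need for a warm retest. Report that the fragment stimulates assembly up to 100 mM KCl, and state the temperature and pH in the legend.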